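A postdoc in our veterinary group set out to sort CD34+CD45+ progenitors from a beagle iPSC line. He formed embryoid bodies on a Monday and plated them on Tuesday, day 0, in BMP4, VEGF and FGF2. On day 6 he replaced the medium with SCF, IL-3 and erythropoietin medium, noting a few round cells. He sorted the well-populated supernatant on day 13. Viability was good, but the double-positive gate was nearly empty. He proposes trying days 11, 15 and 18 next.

All of the proposed dates are probably too late. The useful cue was the handful of round cells on day 6. In this system, double-positive progenitors are already emerging at the cytokine switch and can be gone three days later. The supernatant keeps filling, but mainly with erythroid cells.

He should target day 7, which is the Tuesday after plating. If he has one sorter booking, he should plate on three consecutive days so that the cultures are at days 6, 7 and 8 together. A pilot with daily staining on days 5–9 is worthwhile, because the known window comes from a single protocol and apparently a single line.

He should also save the floating cells at the medium change and combine them at harvest with the gently dissociated attached layer. These are precautions, since the best fraction is not established. He can then sort live, single double positives and check their colonies after 14 days in methylcellulose, describing them as primitive-like progenitors. If numbers are low, he should plate more wells.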